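In two-step sulfuric acid hydrolysis for sugar analysis, a one-hour swell in 72% acid at room temperature does not suit every purified cellulose. The hardwood microcrystalline cellulose Emcocel HD90 leaves undissolved residue. The evidence for this, and for the remedy below, is thin and limited to one batch. Incomplete hydrolysis underestimates glucan, and normalising the sugars to 100% hides the failure.

The cause is not established. Densely packed cellulose may react slowly with the acid, or agglomerates may simply wet poorly. Don't count on a product's specifications to warn you. Avicel PH-101, another microcrystalline grade, is only slightly less crystalline, yet hydrolyses almost completely after a one-hour swell. Emcocel is coarser and agglomerated, but neither feature is an established predictor. Check any unfamiliar cellulose, with Avicel alongside as a control.

1. Weigh about 5 mg of dried powder in triplicate. Add 50 µL of 72% sulfuric acid, wet the powder fully, and swell for one hour at room temperature, mixing occasionally.
2. Carefully add 1.45 mL of water and autoclave for one hour at 121 °C.
3. Centrifuge, look for a pellet, and analyse the supernatant.
4. Convert sugar masses to polymer masses, multiplying by 0.90 for hexoses and 0.88 for pentoses. Their sum should nearly equal the weighed dry mass. Replicates can scatter by several per cent, so a small shortfall alone does not show failure.

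If the cellulose resists, ball-mill it and swell it for four hours at room temperature. Make both changes together, because their separate contributions are unknown. With Emcocel, this recovers considerably more glucose, while its trace xylan and mannan stay roughly constant. Four hours is a working value rather than an optimum, so still expect about 6–7% of Emcocel's mass to remain unaccounted for. Rule out lignin, extractives, moisture and sugar degradation before blaming a shortfall on undissolved cellulose.

One hour is enough for Alphacel powdered cellulose and bacterial cellulose. It is not established how other batches and coarse grades behave, whether a warmer, stirred swell avoids the problem, or whether four hours spares the sugars in hemicellulose-rich material. If your material resists, compare the two treatments: rising glucose shows that the usual one was insufficient, while falling xylose or mannose signals degradation.

Keep the one-hour swell if there is no pellet and recovery matches Avicel's within replicate scatter. Otherwise, adopt milling with the four-hour swell if it raises glucose without losing the other sugars, and report any remaining shortfall.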